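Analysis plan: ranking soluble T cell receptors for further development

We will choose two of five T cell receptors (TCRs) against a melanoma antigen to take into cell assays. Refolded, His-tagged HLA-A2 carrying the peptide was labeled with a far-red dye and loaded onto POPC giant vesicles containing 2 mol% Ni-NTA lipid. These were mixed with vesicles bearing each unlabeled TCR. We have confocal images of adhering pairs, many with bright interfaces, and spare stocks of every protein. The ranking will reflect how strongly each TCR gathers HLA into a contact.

The fluorescent species is refolded class I peptide-MHC, which can join vesicles and accumulate between them with no receptor present. Even an inactive TCR could therefore yield a well with bright contacts. Ranking will wait until we have an HLA-only baseline.

**Baseline.** Each HLA preparation and each TCR will be imaged alone at the assay loading. If loading must be reset, we will start with 1.25–2.5 pmol protein per roughly 1.6 µg lipid in 200 µl for 30 minutes. CD58 alone will be the negative control, and CD2 vesicles mixed with CD58 vesicles the positive control.

**Measurement.** From background-subtracted mean intensities, we will calculate R = I(contact) / [I(free A) + I(free B)]. Two overlapping coats give R = 1, although they look twice as bright. HLA-only values above 1, with a lipid dye near 1, will indicate self-binding. Means will be compared across at least three preparations.

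**Ranking.** TCR vesicles will carry a distinguishing lipid dye, so that HLA–HLA and HLA–TCR contacts can be scored separately. Only the latter will enter the ranking, with the baseline reported alongside. Mixtures whose existing images leave the partners uncertain will be repeated.

**Cell assays.** We will record patches before adding cells and dilute the vesicles to obtain uniform coats. Intensity at a cell contact will be divided by that vesicle's free-membrane intensity, excluding its junctions with other vesicles. Recognition will be confirmed using a weaker peptide on HLA-A2 and ZAP70 recruitment. Self-binding alone will not disqualify a batch.

**Limits.** Evidence for this behavior comes from one laboratory, and it could reflect native association, refolding, dye or aggregation. If the cause affects our choice, we will compare freshly size-excluded and mostly unlabeled HLA and titrate its density.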